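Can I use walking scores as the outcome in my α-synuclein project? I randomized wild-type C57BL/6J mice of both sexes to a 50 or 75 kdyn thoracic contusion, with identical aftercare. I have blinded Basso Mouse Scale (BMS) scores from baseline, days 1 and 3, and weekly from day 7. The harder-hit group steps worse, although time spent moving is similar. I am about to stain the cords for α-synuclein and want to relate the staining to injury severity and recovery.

Yes, you can analyse those scores in the ordinary way.

There is a setting in α-synuclein work where BMS misleads. Mice that have lacked the protein all their lives have altered dopamine signalling, and after contusion they can walk worse than controls even with more surviving axons. With such animals, you would score before and 15 minutes after a D1/D5 agonist to see whether the remaining circuits simply need more drive.

Your groups are the same wild-type strain, and α-synuclein is only something you stain for afterwards. Any extra loss of descending input in the harder-hit group is part of the damage you set out to measure. You have no reason to add a drug challenge, so I would proceed as follows.

1. Check the impactor records and apply your predefined exclusions, such as bone strikes or forces outside tolerance.
2. Average the left and right hindlimb scores for each mouse at each session, and plot individual trajectories with the group summaries.
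3. Fit a repeated-measures model with force, day, their interaction and sex. Report the group differences with confidence intervals.
4. Give the proportion of each group that achieves plantar stepping, meaning a BMS of 4 or more, since that milestone is easy to interpret.
5. Process the cords in batches that mix both groups. On coded sections at matched distances from the epicentre, measure staining and spared white matter, and count axons and neurons out to roughly 600 µm.
6. Relate staining to final BMS using one value per animal. Include force group in the model, because a harder impact could change both measures and create a correlation by itself.

If the difference holds up, report it as poorer locomotor recovery after the more severe injury. Similar movement times do not contradict that, since mice can get around using their forelimbs. Describe any link with staining as an association, because you have not manipulated the protein.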